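A blot of gut tissue with no subunit band seems to say that curli, a bacterial fibre, is absent. Yet the single acid treatment that dismantles cultured fibres can leave these stuck in the gel well, possibly because debris shields them.

Likewise, a brief acid extraction that suits several bacteria yields far fewer identified peptides from *Staphylococcus aureus* than bead-beating does, possibly because its wall stays partly intact. Both methods succeed on easy material and under-report in tougher material.

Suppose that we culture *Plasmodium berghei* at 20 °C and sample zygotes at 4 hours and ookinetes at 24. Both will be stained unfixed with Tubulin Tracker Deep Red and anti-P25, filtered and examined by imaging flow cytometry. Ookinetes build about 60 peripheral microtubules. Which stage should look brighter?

Here too, one treatment must reach its target in two different materials, and the less accessible will seem to contain less. The dye corresponds to the acid, and the cell's covering to the debris or wall. Which stage resists must be learned by experiment: zygotes show a focus, whereas intact ookinetes can exclude the dye. They may therefore look dimmer despite their array.

Laboratories differ on this, so split the 24-hour sample. Treat half with 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain both halves at 1:2000 for 45 minutes. Look for peripheral signal gained on treatment, expecting it in only some cells. Report that fraction, and compare stages by pattern instead of brightness.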